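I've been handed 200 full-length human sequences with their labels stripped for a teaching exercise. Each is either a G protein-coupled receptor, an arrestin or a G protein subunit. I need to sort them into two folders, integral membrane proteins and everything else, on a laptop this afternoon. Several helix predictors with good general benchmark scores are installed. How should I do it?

These tools earned their reputations on varied proteins, and I'd be giving them many relatives. A transferred rule can repeat one error many times, as when a simulation correction devised for small alcohols weakens hydrogen bonding at all of glucose's hydroxyls. Something comparable probably explains why good predictors can miscount half of a receptor collection. Labs differ on this, so exact counts would call for testing on my own sequences.

Would a miscount move anything between folders, though? A receptor given six helices, or eight with its signal peptide, is still plainly a membrane protein. Arrestins and G protein subunits have no membrane-spanning helices. An error of one or two cannot close that gap.

I'll run TMHMM once and put sequences with three or more predicted helices in the membrane folder.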